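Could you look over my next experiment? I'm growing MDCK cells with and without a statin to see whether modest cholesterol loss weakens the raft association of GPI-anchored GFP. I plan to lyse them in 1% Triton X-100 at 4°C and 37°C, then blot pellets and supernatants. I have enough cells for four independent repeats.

Add a temperature between those two. Loosely held GFP can still pellet at 4°C, and tightly held GFP dissolves at 37°C, so you could miss a substantial drug effect. First, use untreated cells to find where the protein barely starts entering the supernatant. Try 20°C and several neighboring settings, since that number has little evidence behind it. Then extract both groups there for exactly 10 minutes, using equilibrated buffer and a controlled block. Compare pellet/soluble ratios across your repeats with Welch's t-test. Weakened association should give way while normal association still holds.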